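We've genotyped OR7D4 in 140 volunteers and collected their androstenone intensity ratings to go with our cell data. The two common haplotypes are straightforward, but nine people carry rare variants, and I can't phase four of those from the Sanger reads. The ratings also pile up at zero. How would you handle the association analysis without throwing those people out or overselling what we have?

Keep all 140 in an ordinal regression, with zero as the lowest rating category and WM copy number as the predictor, adjusting for age, sex and ancestry. Add a rare-carrier indicator, which needs no phasing. If zeros dominate or proportional odds fails, model detection and nonzero intensity separately.

For the four unphased people, WM dosage is usually still readable from the R88W and T133M genotypes. Rerun under every plausible phase assignment, then without all nine carriers as a sensitivity check. If conclusions change, clone their amplicons and sequence several colonies each, since the coding region is only about 1 kb.

Report the common-haplotype effect with its confidence interval. Plot the nine individually beside their variants' cell responses and label that exploratory, because so few carriers can't establish individual variant effects.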